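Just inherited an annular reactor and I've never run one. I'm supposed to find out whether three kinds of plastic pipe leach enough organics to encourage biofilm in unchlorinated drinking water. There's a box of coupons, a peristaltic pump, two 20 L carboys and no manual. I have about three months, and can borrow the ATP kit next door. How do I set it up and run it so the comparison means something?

Test one plastic at a time in the reactor, and run a jar test alongside as your replicated comparison. All the coupons share the same water, so organics from one plastic would feed biofilm on the others and blur any difference.

Spend the first week cleaning and leak testing. Most models have a rotating inner drum holding about 20 coupons in roughly 1 L, but measure yours and ask the maker for a manual. Rotation sets shear, while the pump sets residence time. Start around 100 rpm and 8 mL/min, giving two hours' residence and using 12 L a day. Alternate the carboys, cleaning them between fills, let the outlet drain through an air gap, and keep everything dark at a steady room temperature. Your unchlorinated water supplies the bacteria. Use PTFE lines with minimal pump tubing, since flexible tubing leaches too.

Check that the coupons really are your pipe materials, then rinse them without solvents or autoclaving, which alter leaching. Run each plastic for three weeks, cleaning between runs and including glass coupons to help track changes in the feed. Pull three of each weekly. This shows early colonisation under flow, though dilution may hide weak leaching.

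Start the jars immediately, using glassware baked at 450 °C. Put about 100 cm² of one material in 600 mL of your water, with three jars per plastic, three with glass as the negative control and three with plasticised PVC as the positive. Replace the water weekly and sample pieces at 4, 8 and 11 weeks, reducing the volume to match. This is adapted from the biomass production test in EN 16421.

For ATP, rinse each piece gently, brush or sonicate it into sterile water, and assay straight away against standards. Report ATP per cm², and measure the jar water too. A plastic consistently several times above glass is promoting growth. If even the positive control stays low, add a little phosphate and nitrate to every jar.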